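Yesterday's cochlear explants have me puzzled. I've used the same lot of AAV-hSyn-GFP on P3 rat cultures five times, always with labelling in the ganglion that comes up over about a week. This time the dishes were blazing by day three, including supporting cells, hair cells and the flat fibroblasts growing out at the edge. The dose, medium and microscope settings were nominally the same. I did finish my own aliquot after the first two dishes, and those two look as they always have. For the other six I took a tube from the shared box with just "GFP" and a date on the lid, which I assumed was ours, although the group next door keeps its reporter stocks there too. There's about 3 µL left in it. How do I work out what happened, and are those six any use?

The shared tube probably held a different virus, with a ubiquitous promoter such as CMV or CAG. Your two normal dishes argue against a culture problem, and concentrated hSyn stock is unlikely to make fibroblasts blaze.

Set the tube aside and show next door the date and handwriting. If that doesn't settle it, dilute 1 µL for PCR with hSyn, CMV and CAG primers, using known stocks or plasmids as controls. CAG contains the CMV enhancer, so target the promoter-specific regions. If only hSyn amplifies, check the titre by qPCR.

Exclude the six from the experiment and repeat with a verified aliquot. They're useful for staining or imaging practice once you've identified the vector, since adenovirus or lentivirus may need stricter containment. Your first two dishes still count.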